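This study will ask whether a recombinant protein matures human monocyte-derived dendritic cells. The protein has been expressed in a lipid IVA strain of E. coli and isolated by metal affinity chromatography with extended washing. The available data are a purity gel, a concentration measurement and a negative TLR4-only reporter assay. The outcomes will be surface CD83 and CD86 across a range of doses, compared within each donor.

Maturation will be interpreted only after the preparation has been cleaned and checked. A negative TLR4 assay leaves other bacterial stimulants unmeasured. These are probably lipoproteins acting through TLR2, and they can survive long washes and raise both outcome markers. Polymyxin B resin can greatly lower their activity even when no TLR4 activity is detectable.

We will dialyze the protein into 150 mM NaCl buffered with phosphate at pH 7.4, bring it to 1 mg/ml and retain an untreated reference. For each milligram, 200 µl of resin will be washed twice in endotoxin-free PBS and mixed continuously with the protein for 8 hours at room temperature. A small portion will be processed first to assess stability and recovery, as support for these conditions is limited. After bead removal, the protein will be sterile-filtered, measured again and frozen in aliquots.

The acceptance assay will use THP-1 NF-κB reporters with added TLR4, MD2 and CD14. Reporters lacking these additions will not be substituted, because they can detect synthetic lipopeptide well while barely registering the contaminants, probably for want of amplification by CD14. Treated and untreated protein will be titrated at matched concentrations spanning the working dose, so that losses cannot count as purification. Wells will contain 50,000 cells in 100 µl, and fluorescence will be read in viable cells after 24 hours. Buffer, ultrapure LPS and synthetic lipopeptide will serve as controls.

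A batch will pass if both positive controls respond and its signal at the working dose is indistinguishable from buffer. Remaining activity will prompt treatment with fresh resin or a move to mammalian expression.

Passing does not prove that dendritic cells will sense no residue. We will therefore attribute maturation to the protein only if it exceeds that from an identically processed empty-vector preparation or is reproduced with a mammalian-expressed version.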